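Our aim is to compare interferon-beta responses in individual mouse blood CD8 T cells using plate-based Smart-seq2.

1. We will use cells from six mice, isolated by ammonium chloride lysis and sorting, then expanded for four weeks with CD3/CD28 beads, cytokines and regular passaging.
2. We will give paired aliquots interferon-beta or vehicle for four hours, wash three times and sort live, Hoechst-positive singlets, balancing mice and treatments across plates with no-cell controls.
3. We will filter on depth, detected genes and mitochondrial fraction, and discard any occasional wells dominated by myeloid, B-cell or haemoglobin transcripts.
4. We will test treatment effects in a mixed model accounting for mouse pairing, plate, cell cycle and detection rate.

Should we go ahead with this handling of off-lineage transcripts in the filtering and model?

Ammonium chloride lysis releases haemoglobin RNA from reticulocytes, and damaged leukocytes can add myeloid and B-cell transcripts. If these cells were being sequenced straight from blood, I would worry about a background in every well that discarding the worst wells would leave untouched. Here, though, sorting and four weeks of passaging separate lysis from capture. Free RNA should have degraded or been diluted away long before the three final washes, and the sort carries very little fluid into each well.

I next ask whether intact contaminants could last that long. Red cells cannot divide, granulocytes are short-lived, and stray monocytes or B cells should be heavily outgrown under CD3/CD28 stimulation. A few CD4 cells could expand, but after a CD8 sort I see no particular reason to expect them to take over. I therefore expect a well dominated by myeloid, B-cell or haemoglobin transcripts to be an isolated stray cell or handling accident, for which removal is appropriate. The no-cell controls already offer a way to see contamination introduced during plate preparation.

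Could the filter remove real responders? Interferon-beta can raise genes often associated with myeloid cells, so rejecting wells for a single marker might deplete the treated group. But the outline requires off-lineage transcripts to dominate, and four hours of interferon is very unlikely to overwhelm a T cell's identity in that way. Expansion will favour some CD8 clones over others, but both aliquots come from the same expanded culture, so that selection should not create a treatment difference.

That leaves me with no plausible source of widespread off-lineage signal for the model to correct. Mouse pairing accounts for differences between cultures, and balancing across plates keeps plate effects separate from treatment. An ambient RNA correction or contamination covariate would probably fit noise and could remove some real signal.

I am confident that this handling suits these cultures, and I would go ahead with the filtering and model as written.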